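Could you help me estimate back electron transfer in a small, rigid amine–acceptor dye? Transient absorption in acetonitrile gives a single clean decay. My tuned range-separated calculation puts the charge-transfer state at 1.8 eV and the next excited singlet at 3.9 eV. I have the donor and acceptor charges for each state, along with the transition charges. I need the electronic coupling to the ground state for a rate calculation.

Most people would start with two-state fragment charge difference, and for your dye that is the right choice.

It becomes unsafe when the charge-transfer state lies within a few tenths of an electronvolt of local excitations. Mixing can then contaminate the transition charge, and the large gap to the ground state multiplies the error. Recombination couplings can come out 30 to 100 times too large, which calls for multistate treatment. Your next singlet is 2.1 eV higher, so that crowding is absent.

Take the donor-minus-acceptor charge matrix Δq for the ground state (1) and charge-transfer state (2), with their vertical gap ΔE, and evaluate:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Next, obtain the driving force from relaxed geometries with state-specific solvation. Calculate a Marcus–Levich–Jortner rate, provided the coupling is weak and the states are localized.

Experience with these couplings varies between labs, so compare the rate with your decay, remembering that it also depends strongly on driving force and reorganization energy.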